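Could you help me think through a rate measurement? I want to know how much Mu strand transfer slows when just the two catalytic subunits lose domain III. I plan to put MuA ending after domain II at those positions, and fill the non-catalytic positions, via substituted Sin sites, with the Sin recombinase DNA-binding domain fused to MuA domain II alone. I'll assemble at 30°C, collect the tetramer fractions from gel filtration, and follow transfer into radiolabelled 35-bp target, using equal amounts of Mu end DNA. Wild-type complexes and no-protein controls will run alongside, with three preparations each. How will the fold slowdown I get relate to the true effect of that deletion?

I'll start with what each protein brings. The truncated MuA removes domain III from the catalytic pair, as intended. The Sin fusion is meant simply to fill the other positions, but with domain II alone, it removes domain III there too. My tetramer would therefore have no domain III anywhere.

That matters because the two pairs use it differently. On the catalytic subunits, domain IIIα helps hold bent target DNA. On the non-catalytic subunits, it makes contacts that help assemble and activate the complex. Sin can deliver domain II to the right site, but cannot replace those contacts. I expect this to be a severe defect, and incubation at 30°C is unlikely to rescue it.

Would the handling protect me? Gel filtration selects by size while diluting weak complexes, so the expected fractions could contain inactive protein-DNA assemblies or material that subsequently falls apart. Matching Mu end DNA would count all of that as enzyme. The radiolabel and short target are shared with wild type and should add little bias, while the no-protein control only establishes background. None of these separates slow transfer from a shortage of working complexes.

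I also wonder whether the Sin domain and substituted sites alter activity themselves. They could shift it somewhat, and a wild-type comparison would blame that on the deletion, but I expect this to be much smaller than losing the assembly contacts.

So I expect few active tetramers and little or no transfer. Any fold slowdown would probably greatly overstate the effect of the catalytic-pair deletion, and might be only a detection limit. I would rebuild the Sin fusion with domains II and III, then compare catalytic subunits with and without domain III using that same fusion and hybrid DNA. I would confirm stable tetramers on a native gel and normalise rates to competent complexes.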